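Measuring everything retained or lost exaggerates any one ingredient, and a simple blank may not help. Silicone samplers left in tissue retain pollutants, but also fat loaded with more of them. Fat uptake varies between organs, so a shared correction distorts comparisons, and every sampler needs weighing.

Similarly, polyamine-coated nanotubes heated in oxygen lose more weight than their coating explains, probably because the tubes burn too. Uncoated tubes stay intact at those temperatures, so using them as the blank still overstates the coating.

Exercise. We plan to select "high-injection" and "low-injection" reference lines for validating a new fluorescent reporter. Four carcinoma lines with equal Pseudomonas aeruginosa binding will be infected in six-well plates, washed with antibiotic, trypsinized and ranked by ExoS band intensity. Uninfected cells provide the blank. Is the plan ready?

Solution. The ranking rests on everything retained after trypsin. That includes effector from internalized bacteria, which enter each line to their own extent, as fat enters the samplers. Uninfected cells, like uncoated tubes, cannot reproduce this contribution. The "high-injection" standard might be a high-uptake line, and a sound reporter could be rejected for disagreeing.

Uptake can vary severalfold despite equal binding, and the band can vary with it. Because this evidence is correlative, no correction factor exists. Infect parallel slides, label surface bacteria, then permeabilize and label all bacteria in a different colour. Count internal and external bacteria in roughly 150 cells per line, and choose references whose bands differ while their uptake is similar or negligible.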